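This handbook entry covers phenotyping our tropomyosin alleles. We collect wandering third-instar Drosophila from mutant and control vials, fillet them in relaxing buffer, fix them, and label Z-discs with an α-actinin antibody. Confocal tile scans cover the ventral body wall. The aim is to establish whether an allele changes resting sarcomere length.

1. Use non-Tubby controls, because Tubby shortens sarcomeres.
2. Pin consistently and measure only VL3, including its full length. Smaller third instars tend to have shorter sarcomeres, which biases raw means.
3. Plot sarcomere against fibre length per genotype in a pilot, since labs disagree about this relationship.
4. Preselect a fibre-length window both genotypes occupy, such as 400–500 µm, so that you compare equal sizes.
5. Compare per-larva means inside it, checking length balance and reporting exclusions.
6. Assess crawling before inferring mechanism, because reduced contraction can lengthen sarcomeres.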